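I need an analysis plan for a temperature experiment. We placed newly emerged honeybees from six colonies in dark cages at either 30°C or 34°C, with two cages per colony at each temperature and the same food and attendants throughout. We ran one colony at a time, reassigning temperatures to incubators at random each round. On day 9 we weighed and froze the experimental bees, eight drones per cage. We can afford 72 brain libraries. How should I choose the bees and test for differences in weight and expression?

Choose three drones at random from each cage and make a standard comparison that respects your blocks. No screening is needed beforehand.

Extra screening matters when the sampled bees are workers of about this age. Caged workers divide into nurse-like and forager-like individuals by day 8, and chance differences in their proportions can overwhelm a modest effect on brain expression or weight. One then reads each worker's state from her cuticular hydrocarbons before picking brains. Your samples are drones, which neither nurse nor forage and lack hypopharyngeal glands. That division does not occur in them, and worker references could not classify them.

Proceed as follows.

1. Number the frozen drones and let a random number generator pick three per cage, plus an ordered list of substitutes for damaged brains or poor RNA. Do not select by weight, since temperature may have changed it.
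2. Dissect under coded labels, keeping the tissue cold and trimming every brain the same way.
3. Spread both temperatures evenly across extraction days, library batches and sequencing lanes.
4. Inspect read depth, mapping rates and a principal component plot. Exclude technical failures by criteria set in advance, filter weakly expressed genes, and normalize the counts.
5. Fit expression ~ temperature + batch, with random effects for colony, incubator run within colony, and cage. Temperature was assigned to incubator runs, so your replication consists of six pairs of runs. Summing counts within each run and fitting colony + temperature is a simpler alternative.
6. Control the false discovery rate, and report fold changes with their uncertainty.
7. Analyze weight using all the weighed drones and the same blocking. Report survival by temperature too, because your measurements describe the survivors.

You can then interpret the differences as effects of holding temperature on nine-day-old drones.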